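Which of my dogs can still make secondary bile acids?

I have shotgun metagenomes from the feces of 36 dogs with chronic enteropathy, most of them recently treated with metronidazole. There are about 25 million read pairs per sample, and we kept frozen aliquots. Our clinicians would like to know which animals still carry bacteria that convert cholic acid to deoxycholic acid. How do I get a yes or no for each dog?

Best answer: The natural first try is to count bai genes and accept a majority. However, baiA, baiB, baiCD, baiF and baiH can all appear in human short bowel stool with almost no secondary bile acids. Nonproducers probably supply homologs of all five, so their agreement is no safeguard in your dogs either.

Base the call on baiE. Align against all eight Bai proteins plus decoy homologs, covering Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8, Eubacterium sp. c-25 and the canine producer Peptacetobacter hiranonis. Start at 80% identity over 30 residues, with two independent fragments per gene. Narrow references miss carriers, and loosening thresholds to compensate can admit baiE-like genes from outside complete operons.

Score baiE plus baiG or baiI as positive, checking that the other five are present. Score the absence of all three as negative. Inspect anything else, and let baiE decide, because some producers lack baiG or baiI.

This rule rests on limited human evidence, so measure bile acids in some of your frozen aliquots.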